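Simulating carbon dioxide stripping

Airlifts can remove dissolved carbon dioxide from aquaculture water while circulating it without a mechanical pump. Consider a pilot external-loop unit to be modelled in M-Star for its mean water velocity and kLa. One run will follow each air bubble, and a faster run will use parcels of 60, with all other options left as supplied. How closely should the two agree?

Expect similar kLa values but only about half the velocity with parcels. A parcel of N bubbles exerts N^n times a single bubble's force, and the third-law coupling exponent n defaults to 0.5. Sixty bubbles thus drive the water like eight, a loss that comparing kLa will miss. Raising n to 1 restores pilot circulation. Industrial models may need 0.9 for stability, with no assurance of full recovery. For this unit, use n = 1 with small parcels, and check velocity and kLa separately against individual tracking and any measurements.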